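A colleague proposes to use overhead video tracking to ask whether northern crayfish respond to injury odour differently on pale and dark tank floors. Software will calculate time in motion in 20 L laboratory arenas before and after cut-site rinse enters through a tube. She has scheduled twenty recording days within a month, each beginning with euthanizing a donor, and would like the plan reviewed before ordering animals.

These tracks arise when chemicals from damaged tissue reach a crayfish and it moves less. The camera records that slowing just as an observer would, so the design needs an active dose, which need not be made that morning. Although freezing is widely believed to inactivate the cue, northern crayfish rinse still works after about a month at −20°C, even diluted afterwards to one donor per 10 L. Her plan may kill many more donors than necessary.

I recommend the following pilot.

1. Euthanize three or more donors, including males and females. Cut across both claw palms and between abdominal segments 1–2, 3–4 and 5–6.
2. Wash each of the ten exposed faces with 10 mL of water. Filter the 100 mL from each donor and combine the rinses.
3. Freeze day-sized aliquots at −20°C without delay, and hold them as long as the recording schedule will last, up to about a month.
4. Thaw one and dilute it ten- to a hundredfold. Avoid stretching it further, as the response is gone at around a thousandfold. Deliver 40 mL per 20 L arena within 3.5 hours.
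5. Compare this with identically diluted fresh rinse and with water, using the same tubing and tracking settings. Add food odour before the baseline and again before the test, so there is activity to suppress. Score each crayfish against its own baseline.

The last step matters most. Laboratories have had conflicting results with frozen cue, and success in one population doesn't establish it in hers. She should test the dilution she will really use, because concentrated rinse could mask a loss of strength.

If neither rinse slows the animals, she should troubleshoot the dose and assay. If thawed rinse underperforms, she should dilute less or retain fresh donors. If it matches fresh and beats water, she should replace daily killing with a frozen batch.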